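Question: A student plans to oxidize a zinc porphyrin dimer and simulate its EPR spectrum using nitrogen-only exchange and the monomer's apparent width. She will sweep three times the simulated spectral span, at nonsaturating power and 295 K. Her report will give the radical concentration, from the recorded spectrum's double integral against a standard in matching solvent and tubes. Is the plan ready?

Model answer: Yes. The simulation does impose a width from another molecule, and an incorrect constraint can push its error into any parameter fitted afterwards. In a rate measurement this would matter. Hopping averages the unresolved proton couplings within that width, so nitrogen-only fits can fail or probably overestimate the rate, even if halved nitrogen couplings match well.

Her simulation may have exactly this defect. To affect her conclusion, however, it must feed into the reported number, and her concentration comes from the recorded signal. Hopping redistributes absorption without changing its total area, while the generous sweep easily accommodates a modest error in width.

She should record the sample and standard under matching conditions, correct the baselines, and integrate each twice. Multiplying the ratio of areas by the standard's concentration gives her answer.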